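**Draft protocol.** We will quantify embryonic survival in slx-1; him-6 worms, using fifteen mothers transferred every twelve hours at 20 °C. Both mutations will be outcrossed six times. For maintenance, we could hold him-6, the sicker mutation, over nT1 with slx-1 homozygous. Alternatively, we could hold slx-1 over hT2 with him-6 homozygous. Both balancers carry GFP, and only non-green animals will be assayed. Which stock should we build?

**Comments.** The draft treats two ways of producing the same subjects as interchangeable because the end products look alike. Subjects can still differ according to how they were produced, and an experiment using only one way contains nothing that would reveal it. Here the choice is the parents' balancer. Sheltering the sicker mutation sounds sensible, but it would lead you to report a partial defect as complete lethality.

With this genotype, nT1-derived homozygotes give no viable progeny and hT2-derived ones give about 15–20%, though neither retains the balancer. No mechanism has been established, and hT2 is not known to be neutral for every genotype.

1. Build slx-1/hT2; him-6 and freeze it promptly, as him-6 destabilises the genome.
2. Pick non-green L4s from green mothers, and score hatching from that generation only.
3. Compare the result with the product of the single-mutant viabilities, about 36%.
4. Try propagating the homozygotes unbalanced, genotype the survivors, and repeat with a second allele.
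5. If nothing hatches, rederive the genotype through a different balancer before calling it lethal.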